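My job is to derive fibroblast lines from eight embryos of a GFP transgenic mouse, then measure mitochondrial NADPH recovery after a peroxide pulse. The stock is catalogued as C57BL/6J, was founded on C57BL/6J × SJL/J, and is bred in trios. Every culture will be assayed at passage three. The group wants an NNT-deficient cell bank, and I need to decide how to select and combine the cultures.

Differences in culture age would normally bother me, but everything will be measured at the same early passage. What I can't take for granted is a defect inferred from the name of a stock that started as a cross. Unless someone selected against the other parent's allele, it may still be segregating, and even siblings may differ.

The defect I need is the C57BL/6J Nnt deletion, and SJL/J would have brought in the functional version. One carrier embryo would put NNT-positive cells into a pooled bank. We might then attribute their NADPH recovery to other enzymes, believing NNT absent.

I don't know that this GFP stock has carriers. My reason for checking is K18-hACE2, which began with the same cross. Those mice can have intact Nnt even when sourced from Jackson or backcrossed again, probably because the founder allele survived. Good records cannot substitute for each animal's genotype, and my cells will have whatever their embryo had.

So I'll culture each embryo separately and save a piece for a PCR that distinguishes both alleles, running known intact, heterozygous and deleted DNA alongside. Only cultures homozygous for the deletion will enter the deficient bank, and these should show no full-length NNT on a blot. Carriers will be frozen separately under their own genotypes, and I'll combine nothing until all eight calls are clear.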